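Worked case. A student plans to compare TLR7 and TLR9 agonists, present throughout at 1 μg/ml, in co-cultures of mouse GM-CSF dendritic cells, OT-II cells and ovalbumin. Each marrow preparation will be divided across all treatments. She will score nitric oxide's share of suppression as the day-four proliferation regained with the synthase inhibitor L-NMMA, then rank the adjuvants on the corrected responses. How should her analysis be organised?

Variation between marrow donors might seem the chief threat, but every preparation receives every treatment, so comparisons can be paired. The weakness lies in equating a component's contribution with the change seen on removing it. Where something else delivers the same endpoint, that subtraction gives nearly zero even for an important component. Aphids, for example, can grow poorly on infected plants with or without a particular viral gene, apparently through toxicity in one case and deterred feeding in the other. Weighing them hides the gene's effect.

Here, arrested division corresponds to low weight, and its other cause is prostaglandin E2. The score will understate nitric oxide's role, and the supposedly corrected responses will still be suppressed.

No calculation supplies the missing treatments. She must cross 40 μM L-NMMA with the cyclooxygenase inhibitor indomethacin at 10 μM, and divide each response by antigen alone in the same arm. Comparing both drugs with indomethacin alone then exposes nitric oxide's effect. Because rescue is synergistic, she should not assign additive shares.

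She should report rescued stimulation separately from uninhibited suppression, nitrite and prostaglandin. Lower values of those three match better expansion in mice, although only for two agonists, so her ranking needs confirmation around day eleven after immunisation.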